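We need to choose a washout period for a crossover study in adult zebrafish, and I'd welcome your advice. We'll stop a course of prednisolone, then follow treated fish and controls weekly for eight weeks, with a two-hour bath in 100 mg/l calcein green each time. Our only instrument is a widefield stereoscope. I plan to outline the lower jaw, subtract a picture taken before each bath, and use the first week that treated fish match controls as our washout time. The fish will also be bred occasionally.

Find out whether the jaw skin contributes to your signal before you let these curves set the washout. Calcein stains the caps of breeding tubercles, which sit in discs and rows inside your outline. In adults, individual patches go dark unpredictably, from one day to the next, and become stainable again after 7–14 days. A patch returning in a treated fish, or disappearing in a control, could make recovery look complete too soon. Your prestaining picture cannot correct this, since it doesn't show which caps will take up dye in the coming bath.

1. Stain a few study-age fish from each group, and photograph them from below and sideways at your bone settings.

2. If superficial discs or rows glow, compare values with and without them. The size of their contribution is unknown, so use your own numbers to decide whether it matters. If none glow, restain two weeks later, and keep the ordinary outline if they are still negative. If you can't do this pilot, exclude the tubercles.

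3. To exclude them on your stereoscope, try doing it by position. Take reflected-light as well as fluorescence pictures at every session, because an unstained disc can light up later. Look for shallow, freshly shed tubercles as well as spiky ones.

4. Record spawning dates, and expect shedding particularly after them.

5. When the series is complete, align the maps by anatomical landmarks. Leave out every area that tubercles occupy at any session, with a margin for their glow, and keep your background regions outside that area too.

6. Choose one anatomical bone region that is clear in both groups. Measure its mean intensity minus background for all eight weeks, with imaging settings fixed throughout.

Plot the treated and control curves from that region, and base the washout on when they come together and stay together.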